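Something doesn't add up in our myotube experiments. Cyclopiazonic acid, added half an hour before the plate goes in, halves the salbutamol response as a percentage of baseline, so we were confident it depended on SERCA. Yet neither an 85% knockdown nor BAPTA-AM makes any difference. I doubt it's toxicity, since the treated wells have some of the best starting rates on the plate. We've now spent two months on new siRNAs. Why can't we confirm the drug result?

My best bet is that cyclopiazonic acid raises the baseline while leaving the salbutamol peak unchanged. Reaching 150 is a 50% rise from 100, but 25% from 120. Your high starting rates, knockdown and BAPTA results all fit that, so pause the siRNAs.

1. Replot existing runs as absolute rates. If treated and vehicle peaks match, you have no evidence of SERCA dependence. Subtracting the treated baseline or drug-only wells would still count the shift as inhibition.
2. Pretreatment hides the shift, so check it by recording a baseline, injecting drug or vehicle, reading for half an hour, then adding salbutamol. Measure each peak from the pre-drug baseline.
3. Compare the stimulated rate with the FCCP maximum in parallel wells, since treated cells may be hitting their ceiling.
4. If the total rise really is smaller and there is headroom, compare with 1 µM thapsigargin. Inhibition by both would suggest residual SERCA or another isoform in your knockdown, whereas cyclopiazonic acid alone suggests an off-target effect.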